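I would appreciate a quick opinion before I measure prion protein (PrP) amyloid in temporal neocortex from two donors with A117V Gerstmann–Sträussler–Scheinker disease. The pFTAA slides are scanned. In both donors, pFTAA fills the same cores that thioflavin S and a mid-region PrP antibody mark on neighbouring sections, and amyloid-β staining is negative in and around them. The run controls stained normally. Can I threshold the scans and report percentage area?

Yes, go ahead. Thresholding misleads when pFTAA leaves true cores dark and lights surrounding material, probably amyloid-β, as can happen in F198S cerebellum. In your A117V cortex, the dye fills independently identified cores, and neither donor has amyloid-β rims, so that problem is absent.

Set the threshold against plaque-free background, apply it consistently, and exclude folds and autofluorescent debris. For each donor, calculate 100 × core area / sampled tissue area. You can report that value as PrP amyloid load without changing dyes.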